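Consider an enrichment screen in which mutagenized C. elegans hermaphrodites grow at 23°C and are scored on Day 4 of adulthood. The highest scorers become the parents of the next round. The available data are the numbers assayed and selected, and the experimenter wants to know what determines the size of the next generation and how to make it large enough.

The usual approach is to avoid FUdR and rely on mating alone, which replaces exhausted self-sperm but can forgo offspring that a brief treatment would allow.

Let N be the number selected, f the fraction producing viable offspring, and b the mean brood among those that do. The expected yield is N × f × b, so obtaining T offspring requires about N = T/(f × b) parents. A mutation carried by k selected animals is lost through their infertility with probability (1 − f)^k, assuming they breed independently.

Because good performers are scarce, it pays to raise f × b. Young males supply sperm, and transient FUdR can raise the yield further, for unknown reasons. Therefore, expose the animals to 25 µM FUdR from 48 to 72 hours after preparing eggs, then move them to seeded, drug-free plates. Select without azide at 144 hours and cross with unmutagenized Day 1 males.

The gain is empirical and sparsely documented. Estimate f and b in pulsed and untreated Day 4 wild type, both mated and unmated, before choosing N.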